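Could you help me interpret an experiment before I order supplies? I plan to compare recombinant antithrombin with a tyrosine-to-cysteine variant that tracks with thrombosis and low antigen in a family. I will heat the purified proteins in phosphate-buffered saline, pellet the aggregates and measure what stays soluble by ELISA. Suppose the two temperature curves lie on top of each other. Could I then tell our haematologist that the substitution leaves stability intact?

You could say only that the proteins are equally heat-stable in that buffer. Aggregation depends on the medium, and a serpin variant can look normal in dilute buffer while being less stable than wild type in 30% Ficoll. This is known for a cysteine-adding C1-inhibitor variant made in yeast. For antithrombin it is just a risk, but the family history makes it well worth twice the samples to check.

Set up four series: wild type and variant, each with and without 30% Ficoll. Use 250 μg/ml protein in phosphate-buffered saline containing 0.1% polyethylene glycol throughout. Give aliquots two hours at each of your temperatures, leaving matched ones at 4 °C.

Aggregates settle more slowly through Ficoll, and it may also alter your ELISA signal, so I would try equalising its concentration across the tubes once heating is over. Then centrifuge for 20 minutes at 10,000 × g and express the soluble antigen as a percentage of the matching cold sample. What you are looking for is the variant leaving solution at lower temperatures than wild type in the same medium.

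Should that happen only in Ficoll, verify it independently, for example on a native gel. Don't call it crowding yet. Crowding favours protein association and could explain it, but your variant has an extra cysteine, and Ficoll or oxidants in it might encourage cross-linking. Check for that on a non-reducing gel, and rerun the heating in dextran and in sucrose. Crowding gains support if dextran reproduces the gap and sucrose doesn't. If sucrose reproduces it too, or only Ficoll gives it, suspect a solute effect. Its importance inside cells would remain open either way.

If you find a gap in Ficoll, report both conditions and carry both forward. If you find none in either, keep buffer for everyday work, tell your haematologist that the variant is still suspect, and test its activity and secretion at 37 °C.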